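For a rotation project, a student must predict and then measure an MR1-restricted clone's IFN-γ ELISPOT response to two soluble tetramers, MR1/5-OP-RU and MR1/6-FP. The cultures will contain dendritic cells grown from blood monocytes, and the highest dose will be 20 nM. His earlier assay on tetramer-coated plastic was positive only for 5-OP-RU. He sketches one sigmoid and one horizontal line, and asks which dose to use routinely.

A hasty prediction of a horizontal control overstates ligand specificity at the highest doses.

**1. How should the sketch change, and why?**

The 5-OP-RU curve should saturate early, with its midpoint near 0.2–1 pM. The 6-FP curve should follow baseline and then show a possible upward bend. Dendritic cells ingest tetramer and can present its cargo themselves, so silence on plastic does not guarantee silence in these cultures.

**2. How does he find his routine dose?**

He runs both reagents at identical concentrations between 0.01 pM and 20 nM, always including dendritic cells. He judges each 6-FP point against cocultures given no tetramer. He then picks a dose with a distinct, unsaturated agonist response and no excess spots in the control.

**3. What would a bend mean?**

It would not establish that 6-FP is an agonist. The effect is unexplained and has been described for a single clone. He should locate its onset, repeat the coated assay, omit the dendritic cells, and compare anti-MR1 with isotype antibody at several tetramer doses.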